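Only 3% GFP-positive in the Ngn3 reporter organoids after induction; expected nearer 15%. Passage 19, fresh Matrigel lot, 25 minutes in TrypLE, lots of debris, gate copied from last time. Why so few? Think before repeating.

My best bet is that I lost the positive cells during dissociation. Twenty-five minutes in TrypLE with that much debris suggests damage, and debris inside the parent gate would dilute the percentage further. Weak induction is next, with the new Matrigel and passage 19 both possible contributors.

Before repeating anything, I'll reanalyse the file, gating on intact singlets, excluding dead cells if I stained for them, and setting GFP against an uninduced control if I ran one. If that restores about 15%, the copied gate was the problem.

Then I'll image any remaining intact organoids. Plenty of green would point to the digest, whereas little green and low Ngn3 mRNA would point to induction or timing, since Ngn3 is transient. Normal mRNA with little green would suggest reporter silencing.

For the repeat, I'll image first and split one batch between 10 and 25 minutes of TrypLE, removing Matrigel in the cold beforehand and adding 10 µM Y-27632 and DNase. I'll include DAPI and an uninduced control, and record live cell yield per well. I'll also use fresh induction reagents and harvest spare wells a day either side of the usual time.

If the intact organoids are still dim, I'll compare Matrigel lots side by side, along with an earlier passage. I should thaw that vial now so it's ready.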